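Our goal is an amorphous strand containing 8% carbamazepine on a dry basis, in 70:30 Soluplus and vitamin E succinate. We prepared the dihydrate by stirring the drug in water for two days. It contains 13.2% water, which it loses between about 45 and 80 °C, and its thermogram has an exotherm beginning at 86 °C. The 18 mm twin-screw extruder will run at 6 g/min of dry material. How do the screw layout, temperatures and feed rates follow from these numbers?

Start with what one particle experiences. Losing water collapses its lattice, and the exotherm suggests that the resulting disordered solid recrystallizes at 86 °C. Polymer can take it up most easily between those events. In a preblend moving through hotter zones, the carrier is still stiff or partly unmelted at that stage, so the opportunity is lost.

1. It follows that the melt must exist before the drug arrives. Feed only Soluplus and vitamin E succinate at the throat, and melt them through two kneading blocks at 140 °C.

2. That melt would drive the drug past recrystallization, so it must be cooled. Set the drug port, later zones and die to about 60 °C. Probe the arriving melt, which may be 5–10 °C hotter.

3. The cooled carrier must still flow. Use rheology and torque to confirm a workable melt of roughly 1,000–10,000 Pa·s, adjusting the plasticizer if needed. Released water is only about 1% of the mixture, so do not rely on it for softening.

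4. The drug needs its own feeder, corrected for water. Hydrate rate = dry throughput × drug fraction / (1 − water fraction) = 6 × 0.08 / 0.868 = 0.553 g/min. The carrier rate is 6 × 0.92 = 5.52 g/min. Keep the powder fully hydrated, since anhydrous crystals act as seeds.

5. Unmixed drug can recrystallize even at 60 °C, so mixing must begin at once. Put a 90° kneading block immediately after the port, followed by long-pitch conveying elements. Start at 200 rpm, aiming for about one minute from port to die.

6. If disorder is responsible, anhydrous drug should leave more crystals. Run it at 0.48 g/min under the same conditions and inspect both strands by polarized light microscopy. Should the hydrate leave crystals too, try earlier, stronger mixing or lower loading before more heat.

Do not extrapolate to high loadings, and expect crystals when drug makes up about a quarter of the product. The separate effects of kneading angle, position and speed are unknown, and residual water, dissolution and shelf life need your own measurements.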